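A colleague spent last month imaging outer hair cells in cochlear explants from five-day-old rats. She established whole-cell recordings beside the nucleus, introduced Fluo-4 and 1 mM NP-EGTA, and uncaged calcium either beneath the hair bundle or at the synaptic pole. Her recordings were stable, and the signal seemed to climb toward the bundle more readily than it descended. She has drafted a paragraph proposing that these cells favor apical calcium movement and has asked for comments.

The claim needs to be tested in intact cells, because the slower direction is also the one leading toward her pipette. That pipette dialyzes away native buffers and provides a reservoir of unphotolyzed NP-EGTA, which probably mops up calcium nearing the base. Such an arrangement can slow spread severalfold and make nearly equal speeds look about twofold apart. Knowing the concentrations does not compensate, and more patched cells would repeat the bias.

She should dissolve NP-EGTA AM and Fluo-4 AM in DMSO at 4 mM each. Just before use, both are brought to 20 µM in DMEM, with 250 µM sulfinpyrazone to help retain the dye. Fresh explants spend 40 minutes in this at 37°C, receive three rinses in L-15, and go directly to the microscope at room temperature. Confocal imaging will help if surrounding cells glow.

With no electrode attached, she should flash the apex or base using a spot roughly 5 µm wide. Exposure starts near 5 ms and increases only until the other pole gives a measurable signal. For every pixel, she then calculates (F − F₀)/F₀, with F₀ its preflash average, and displays the values by time and axial position. The slope of distance against half-rise time provides a speed.

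Ester uptake is unknown, so the two directions must be compared within a loading batch at similar amplitudes. Plateaus that broaden as responses grow suggest saturated dye and call for less light. A spatial maximum that stays at the flash site fits passive diffusion, while a delayed one elsewhere points to release from stores.

Esters add some buffering too, and the sink mechanism rests on limited, indirect evidence. A small real asymmetry is therefore still possible, but her paragraph should wait until she has seen whether it appears in unpatched cells.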